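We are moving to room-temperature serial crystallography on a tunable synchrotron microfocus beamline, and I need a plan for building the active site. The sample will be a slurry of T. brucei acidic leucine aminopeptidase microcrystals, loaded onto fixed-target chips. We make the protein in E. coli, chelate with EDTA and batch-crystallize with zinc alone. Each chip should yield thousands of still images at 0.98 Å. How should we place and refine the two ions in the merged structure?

Zinc's anomalous signal collapses beyond its absorption edge at 1.283 Å, while manganese's keeps growing, and that holds for merged stills just as for rotation data. At 0.98 Å alone, both give peaks. You need the distinction because this enzyme can crystallize with what is most likely manganese despite EDTA and added zinc. Microcrystals deserve the same check.

Begin with X-ray fluorescence at 0.98 Å from a loaded chip and a chip carrying only mother liquor. If the crystals add zinc (8.64 keV) and no other transition metal, build zinc at strong anomalous peaks with appropriate geometry.

Should zinc be lacking, or manganese (5.90 keV) or another metal appear, collect at 1.305 Å as well. You cannot reuse one crystal, so draw both datasets from one slurry. Merge with Friedel mates separate, and use refined phases and a common resolution cutoff for the anomalous maps. Because merging quality may differ, compare the sites with visible sulfur peaks. Relative to sulfur, manganese holds steady and zinc drops sharply.

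Iron, cobalt, nickel and copper also keep their signal, so refine each site as the element on which fluorescence and maps agree.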